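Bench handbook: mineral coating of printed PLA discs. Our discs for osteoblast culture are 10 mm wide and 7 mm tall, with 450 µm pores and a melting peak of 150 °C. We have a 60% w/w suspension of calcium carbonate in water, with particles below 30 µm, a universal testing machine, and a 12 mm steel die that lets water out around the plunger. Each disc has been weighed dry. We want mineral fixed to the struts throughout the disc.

1. Crush a spare disc and choose a force below yield, to avoid deformation. In this die, 1200 N gives about 10 MPa.
2. Add 1 mL of slurry. **Press in displacement control at 100–200 mm/min straight to the target force, then stop.** The customary 1–5 mm/min reaches the same force but leaves little coating, even with pores this wide. Water probably drains first, leaving paste too stiff to enter, although the evidence is preliminary.
3. Rehearse that stroke on a spare before running the batch. If it overshoots, lower the stop trigger, because slowing down costs infiltration.
4. Heat at 155 °C for 45 minutes to embed the particles, leaving the packed powder to support the struts. Longer heating narrows the pores.
5. Cool, sonicate in water for 30 minutes to remove loose powder, and dry.
6. Divide mass gained by final mass, expecting roughly 6–8%. Section one disc, since weight cannot show where the mineral lies. If the core is bare, check speed first.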